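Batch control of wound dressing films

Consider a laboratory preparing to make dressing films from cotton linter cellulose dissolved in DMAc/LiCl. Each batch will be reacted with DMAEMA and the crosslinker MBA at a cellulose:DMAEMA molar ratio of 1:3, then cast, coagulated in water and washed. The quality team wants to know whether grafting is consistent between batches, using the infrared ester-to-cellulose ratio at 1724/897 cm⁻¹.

The test sample must be drawn before coagulation. This formulation produces separate PDMAEMA microgel particles, about 30 µm across, which remain in the precipitated cellulose even after days of washing. They contribute most of the ester band, so unseparated material reads roughly ten to twenty times higher than separated material. Matching film offcuts therefore show consistent total PDMAEMA, but say little about attachment.

Dilute a portion of each reaction mixture fivefold with DMAc/LiCl. Centrifuge it at 1,448 × g for 10 minutes to pellet the particles, and draw the supernatant through a 10–16 µm sinter. Only then precipitate in water. Wash and dry the solid on a fixed schedule and record its ratio.

The surviving band may reflect grafts, but fine gel and physically held chains would look the same. Estimate carry-over with a blank, made by mixing cellulose solution with DMAEMA/MBA polymerized on its own and processing it identically. If the specification calls for mass percentages, calibrate with known blends. For the batch record, chart the separated ratio alongside the blank, and investigate batches that drift.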